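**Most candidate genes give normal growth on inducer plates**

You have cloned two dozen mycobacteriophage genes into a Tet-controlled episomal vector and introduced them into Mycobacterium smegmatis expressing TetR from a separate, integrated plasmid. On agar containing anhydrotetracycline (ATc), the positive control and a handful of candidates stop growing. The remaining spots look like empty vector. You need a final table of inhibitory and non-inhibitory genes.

A protein inhibits growth only above a threshold amount, and ATc-induced cells can make less of it than cells that have no TetR. Healthy spots may therefore conceal inhibitors. Your positive control may simply have a lower threshold, and neither a higher dose nor weaker repressor expression guarantees full output.

**Remedy.** Assay every construct by transformation into a repressor-free strain.

1. Using a single batch of competent cells, electroporate equal quantities of each candidate, empty vector and a known inhibitor. Pulse one aliquot without DNA.
2. Check those preparations in the TetR strain, where they should give normal yields without ATc.
3. Spread dilutions on selective agar. Express colonies per microgram as a fraction of the empty vector value for the same strain, and perform an independent repeat.
4. Begin with 0.01 as the dividing line. Inhibitors typically lose about three orders of magnitude or more, while other constructs can lose about one. Support for these figures is limited, so tune the line to your scatter and repeat marginal results.
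5. Complete the induction data by spotting tenfold dilutions of TetR transformants at 0, 50 and intermediate ng/mL ATc, which ranks potency. Sample liquid cultures within hours, as cells with missing or rearranged plasmids can dominate by the next day.

**Filling in the table.** Enter "inhibitory" for a reproducible positive in either test, marking genes detected only without repressor. Enter "non-inhibitory at the expression achieved" only if transformation and growth are normal without TetR and induction is also negative.

**Verifying negatives.** Sequence the promoter and insert from repressor-free colonies to exclude inactivating mutations. For important genes, run a Western blot of tagged protein against a known inhibitor, because transcript does not establish that enough protein accumulates.

**Limits.** Colony loss does not separate killing from arrest. The procedure does not transfer directly to vectors encoding their own repressor or to activator-dependent promoters.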